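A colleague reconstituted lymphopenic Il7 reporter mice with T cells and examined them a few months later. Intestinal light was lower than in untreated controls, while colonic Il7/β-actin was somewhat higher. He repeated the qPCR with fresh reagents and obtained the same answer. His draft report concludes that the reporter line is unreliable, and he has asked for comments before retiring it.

Whole-organ light sums activity over all producers, whereas normalized qPCR approximates expression per producer when those cells supply much of the RNA. Both of his results can therefore be correct. By consuming IL-7, T cells reverse epithelial hyperplasia and dim the intestine. That loss largely cancels against β-actin, exposing a rise that apparently reflects reduced IL-7 receptor-dependent repression. Repeating the PCR could not separate these effects.

Before retiring the line, he should estimate producer numbers from sections of the same colons and exclude substantial colitis. He should then divide the fold change in excised-colon light by the fold change in producers. Hypothetically, 60 percent of the light from 40 percent of the cells means 1.5 times the activity per cell, which would agree with rising mRNA.

The feedback is inferred, and evidence across laboratories is mixed, so he should check it in hosts that also lack the IL-7 receptor. They should start with higher Il7 mRNA and remain unchanged after transfer. Establishing increased transcription would require nascent RNA from sorted producers.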